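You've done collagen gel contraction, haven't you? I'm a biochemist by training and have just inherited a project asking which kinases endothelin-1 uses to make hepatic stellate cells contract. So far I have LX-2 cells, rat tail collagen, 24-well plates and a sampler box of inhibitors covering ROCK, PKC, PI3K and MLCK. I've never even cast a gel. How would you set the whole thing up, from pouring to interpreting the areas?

I have no bench experience, but I'd use attached gels released at stimulation. Establish the endothelin-1 response first (1 to 100 nM), since LX-2 responses can be modest.

1. On ice, mix collagen with a tenth of its final volume of 10x PBS, neutralise with NaOH to pH 7.4, then add cells in medium. Aim for 1.2 mg/ml collagen and 200,000 cells/ml. Practise without cells first.
2. Pour 500 µl per BSA-coated well, set for an hour at 37°C, and add medium.
3. Culture for a day, then starve overnight in 0.2% serum.
4. Pretreat for 30 to 60 minutes. Typical choices are Y-27632 (10 µM, ROCK), Go6983 (1 µM, PKC), LY294002 (10 µM, PI3K) and ML-7 (10 µM, MLCK).
5. Add endothelin-1, usually 10 nM, and free each gel with a fine spatula. Run triplicates of matched vehicle and each drug, with and without endothelin, plus 10% serum as a positive control.
6. Photograph from a fixed height at 0, 1, 4 and 24 hours, and measure percentage area lost in ImageJ.

Compare the extra contraction endothelin causes under each drug across three experiments, favouring early times and checking viability. Expect ROCK inhibition to lower baseline contraction too. If even serum barely works, double the cells.

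Confirm hits with knockdown or an unrelated inhibitor, such as wortmannin for PI3K (100 nM, replenished and checked by phospho-Akt). Go6983 and LY294002 may both affect L-type calcium channels, which can contribute to contraction, and viability or phosphorylation controls won't reveal that. If either blocks, test the channel blockers nifedipine and diltiazem separately (10 µM), and the PKC activator PMA alone (100 nM). Suspect the channel if both blockers reduce contraction but independent kinase suppression doesn't.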